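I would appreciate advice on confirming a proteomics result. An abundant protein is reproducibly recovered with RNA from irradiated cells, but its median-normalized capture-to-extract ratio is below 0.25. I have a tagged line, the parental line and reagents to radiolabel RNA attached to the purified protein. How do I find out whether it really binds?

A low ratio can arise when all copies bind poorly, or when a few bind well and the rest dilute their signal. Those few may migrate far from the others, so reading only the predicted mass can miss them. This pattern rests on a single protein, so test it in yours.

Prepare inputs and 1 M NaCl-washed immunoprecipitates from tagged cells with and without UV, alongside parental cells and a known binder. Trim with RNase, end-label, run and transfer. Image the complete membrane and then blot it for the tag at several exposures.

Above all, pair every UV-dependent radioactive band with any tag band at that height, requiring both to be absent from parental cells. Divide each species' net radioactivity by its own unsaturated tag signal.

A form present without UV could still have arisen in the tube. Report a subpopulation only after excluding cleavage, particularly for faster bands: look for growth during lysate incubation, suppression by protease inhibitors or loss on moving the tag. Leave an unlabeled main band unresolved, since the kinase may not reach its RNA.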